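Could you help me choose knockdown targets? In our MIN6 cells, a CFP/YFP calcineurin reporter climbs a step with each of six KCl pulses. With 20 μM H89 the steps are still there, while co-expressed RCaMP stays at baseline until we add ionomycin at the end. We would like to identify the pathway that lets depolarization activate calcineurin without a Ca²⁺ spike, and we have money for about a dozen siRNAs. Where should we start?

Test for spikes with the high-affinity indicator YC-Nano50 before ordering any siRNA. RCaMP can be silent under H89 while spikes persist, and stepwise activation of a Ca²⁺-dependent enzyme suggests just that. Early RCaMPs have a Kd about twenty times YC-Nano50's 50 nM, so they can report ionomycin yet overlook modest rises.

Put YC-Nano50 and RCaMP into sister cultures, omitting the spectrally overlapping calcineurin reporter. Run your six pulses on these and your reporter cells, with and without H89, keeping the drug present from pretreatment through every wash. Normalize the background-corrected yellow/cyan ratio and red intensity to baseline, and make sure both follow all drug-free pulses. Then count reversible, pulse-locked YC-Nano50 rises that exceed buffer-only changes.

If they persist, the screen loses its premise. Report spikes in parallel cells, and ask instead how calcineurin responds to the remaining Ca²⁺. You will not have established their amplitude or that H89 acts through PKA. If both indicators are silent and YC-Nano50 is unsaturated at rest, report no detectable spikes and then reconsider targets.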